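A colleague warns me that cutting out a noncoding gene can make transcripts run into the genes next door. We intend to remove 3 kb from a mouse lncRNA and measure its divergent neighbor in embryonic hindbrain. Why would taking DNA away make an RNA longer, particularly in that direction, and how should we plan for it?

The probable reason is that the deletion takes away a transcript's termination signals but leaves its promoter, which may be unannotated. Polymerase would then start as usual and keep going. Such transcripts can lie on either strand, so your lncRNA's direction offers no guarantee.

The effect itself is established for a two-exon Hotair deletion in mouse embryos. Transcription overruns on both strands and reaches the divergent Hoxc11. Whether that produces Hoxc11's modest increase is unsettled, as losing a DNA element or a local Hotair action could affect its promoter.

To find out about your own allele, look beyond the gene counts:

1. Sequence stranded, rRNA-depleted hindbrain RNA from both genotypes, matching stage, dissection and linked background.
2. Plot unique reads through both flanking genes, noting wild-type RNAs that start outside the 3 kb and stop inside it.
3. Compare retained windows between each breakpoint and its neighbor.
4. Assemble any extension and verify it with long reads.

If one reaches a neighbor that changes, report an allele effect and try restoring a terminator to test the extension's contribution.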